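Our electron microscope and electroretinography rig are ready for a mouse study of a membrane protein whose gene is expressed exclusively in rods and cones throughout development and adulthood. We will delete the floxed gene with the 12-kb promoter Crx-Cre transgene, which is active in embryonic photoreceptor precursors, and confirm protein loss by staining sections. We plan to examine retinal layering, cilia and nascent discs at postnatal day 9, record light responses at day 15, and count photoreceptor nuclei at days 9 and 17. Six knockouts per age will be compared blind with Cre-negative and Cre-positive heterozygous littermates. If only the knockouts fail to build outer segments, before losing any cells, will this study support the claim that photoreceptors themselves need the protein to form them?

The claim depends on which cells lose the protein, and Crx-Cre is not strictly confined to photoreceptors. It can also recombine in other retinal cells, including bipolar cells. For a widely expressed gene, that would leave open a defect caused by neighbouring cells. Your gene, however, is expressed only in rods and cones at every stage, so deleting it elsewhere removes nothing those cells were making. Embryonic deletion also comes well before outer segments form, and your staining will show whether any protein persists.

Cre itself, or the transgene insertion, could conceivably harm developing photoreceptors. Your Cre-positive heterozygous littermates carry both, though, so if they build normal outer segments, neither explains the failure. Comparing littermates blind also limits differences in age, background and scoring, and six knockouts per age are enough for a consistent defect of this size.

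Then there is the possibility that outer segments form and degenerate, or go missing simply because the cells are dying. At day 9, discs are just beginning to accumulate at the tips of connecting cilia, so you are looking during construction, and electron microscopy can resolve those early structures. Absent or malformed discs at that age, with layering and nuclear counts preserved, would point to failed assembly. The day 17 counts then show whether cell loss follows. A weak electroretinogram at day 15 could not separate these explanations alone, but it only needs to show the functional consequence, at an age when controls already respond to light. Since a mere delay of a few days should allow responses to emerge by then, it also helps you judge whether the defect lasts.

Yes, that outcome would strongly support the claim that photoreceptors themselves need the protein to form outer segments. The restricted expression places the requirement in those cells, and the timing puts the defect ahead of their death. I am confident that you can run the study as designed.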